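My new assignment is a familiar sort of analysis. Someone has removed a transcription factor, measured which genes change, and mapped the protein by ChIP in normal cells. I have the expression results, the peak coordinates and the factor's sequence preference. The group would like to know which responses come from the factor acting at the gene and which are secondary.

I will start by looking for the motif around every responsive gene's promoter and start site, whether or not there is a peak. ChIP can be blind to a sizable share of bound sites, so a simple overlap could undercount direct targets. Peakless genes with a nearby motif stay on my candidate list, and only those lacking both become likely indirect. An independent, high-quality ChIP experiment may rescue many, but failing twice does not prove a site empty. I will mark those unconfirmed until they face a test free of crosslinking and antibodies, such as UV damage footprinting.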